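A chromatin biologist would naturally assume that more MPP8 on a gene means more HUSH, the silencing complex to which it belongs. Yet MPP8 also binds independently, and its signal can climb while HUSH departs. Measuring the defining subunit, TASOR, exposes the difference. Any proxy with a second source can mislead once conditions change the balance between sources.

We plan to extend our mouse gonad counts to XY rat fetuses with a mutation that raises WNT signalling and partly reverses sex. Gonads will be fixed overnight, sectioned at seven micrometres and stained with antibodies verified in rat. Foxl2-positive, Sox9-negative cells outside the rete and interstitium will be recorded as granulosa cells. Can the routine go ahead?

This routine takes a proxy into a new species and state, where other lineages may share it. Verifying an antibody establishes only which protein it binds. Foxl2 is our MPP8, and its second source could be supporting-like cells. In XY Znrf3 mutant mice these expand, become feminised and appear to extend past the rete. That is grounds for suspicion in rats, where the same behaviour would inflate granulosa numbers and exaggerate sex reversal. We also lack a TASOR, since no known marker cleanly separates the types. Amend the routine first.

1. Co-stain Pax8, checking that mesonephric tubules are positive.
2. Set its threshold from negative-control background, because in mice the Foxl2-rich supporting-like cells express least.
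3. Score poles, centre and mesonephric border separately. Double positives beyond the rete would support the suspicion.
4. Report Foxl2-positive cells lacking Sox9 and Pax8 as provisional candidates, and confirm proportions by single-cell RNA sequencing with stage-matched XX and XY rats.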